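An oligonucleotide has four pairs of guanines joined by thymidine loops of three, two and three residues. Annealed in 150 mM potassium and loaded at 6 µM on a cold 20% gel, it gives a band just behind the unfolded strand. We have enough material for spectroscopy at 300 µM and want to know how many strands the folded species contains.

Migration depends on effective charge divided by friction, and loop topology changes mobility without adding strands. Among monomers, baskets outrun a 10 bp duplex and clockwise chairs just outrun 15 bp, but anticlockwise chairs trail the unfolded strand, where multimers also run. Calling this band a dimer could therefore overcount. We need observations that follow from association itself.

Association can be slow, so equilibrate for about two weeks in the cold. Mark the unfolded position with a lithium sample, which runs slightly faster than unfolded DNA in potassium. Slow association also makes cooling lag heating, so record both at 295 nm and 0.2°C per minute, near 6 µM. Hysteresis points to multimers, while its absence only supports a monomer.

Each tetrad contributes four imino protons, so a two-tetrad monomer gives eight NMR peaks. A symmetric dimer does too, so use the shifts. Monomers have several above 12.0 ppm, whereas multimers lie mostly below 11.7 ppm, with at most about two higher.

Association buries tetrads and shields their protons. After transfer into D2O, multimers therefore retain some signals overnight, while two-tetrad monomers lose all immediately. Neither NMR criterion applies to three-tetrad monomers.

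Mass action gives [D] = K[M]², hence [D]/[M] = K[M], where M is free monomer, D is dimer and K is the association constant. A dimer evident at 300 µM may thus be negligible at 6 µM. Dilute DNA and potassium tenfold, separately, and assign peaks that gain relative intensity to monomers. Lowering potassium often works better.

For a slow monomer, a shallow circular dichroism trough at 265 nm suggests the anticlockwise chair, as do these loop lengths. Few assignments support that pattern, so confirm it by two-dimensional NMR. Report strand number with each measurement's concentration, or leave it unassigned if the band is your only evidence.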